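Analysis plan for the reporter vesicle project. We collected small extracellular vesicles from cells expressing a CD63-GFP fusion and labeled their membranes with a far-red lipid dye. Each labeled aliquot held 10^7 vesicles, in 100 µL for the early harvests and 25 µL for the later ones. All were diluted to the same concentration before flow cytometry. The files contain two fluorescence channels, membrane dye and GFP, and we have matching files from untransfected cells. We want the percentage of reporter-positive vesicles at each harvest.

A hasty analysis would discard the later harvests as undercounted. That worry belongs to antibody staining in suspension, where shrinking the reaction at fixed antibody concentration and vesicle number can cut CD63 positivity about fourfold while sparing CD9 and CD81. Here the signal comes from GFP that the vesicles already carry, so there is no antibody binding to fall short. We will analyze all harvests together as usual: select membrane dye events, set the GFP gate on vesicles from untransfected cells, and report the percentage above it.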